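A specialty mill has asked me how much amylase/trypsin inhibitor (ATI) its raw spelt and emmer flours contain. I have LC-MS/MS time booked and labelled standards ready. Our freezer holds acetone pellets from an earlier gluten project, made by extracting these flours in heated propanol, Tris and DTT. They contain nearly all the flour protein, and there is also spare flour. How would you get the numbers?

I would return to the spare flour and use ammonium bicarbonate. A pellet can hold nearly all the protein yet be short of these minor, salt-soluble components. Expect yours to read low for 0.19, 0.53 and the amylase/subtilisin inhibitor WASI, and about the same for CM2 and CM16. Because spelt and emmer differ in ATI composition, the bias could distort their comparison. No general correction factor exists.

Give 50 mg flour two 30-minute extractions at room temperature, each in 0.5 mL of 50 mM ammonium bicarbonate at pH 7.8. Combine the supernatants and dry under vacuum. Take up in 1:1 Tris (pH 8.5) and 1-propanol, add labelled peptides, then reduce, alkylate, dry and trypsinise overnight.

Confirm peptide specificity for both wheats. For each ATI, multiply total extracted nanomoles by its mass in kDa and divide by 50 to obtain mg/g.

Findings vary between laboratories and may not transfer to your grains. Run replicates of each flour through both preparations, watching the dimeric inhibitors, and describe the results as extractable ATI.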